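Dear colleague,

A yeast geneticist naturally assumes that a cell which correctly mends a nutritional gene will grow without that nutrient. Some mutants, however, make the right DNA product and still fail on the selective plate. The reason is unknown, and the plates suggest a change of repair pathway that never occurred.

Someone following gut bacteria in mice can be misled too. Faeces may yield no colonies for weeks although the organism is still living in the intestine, and this is also unexplained. In each case, the thing sought has to accomplish something more before it gets counted. That brings me to your project.

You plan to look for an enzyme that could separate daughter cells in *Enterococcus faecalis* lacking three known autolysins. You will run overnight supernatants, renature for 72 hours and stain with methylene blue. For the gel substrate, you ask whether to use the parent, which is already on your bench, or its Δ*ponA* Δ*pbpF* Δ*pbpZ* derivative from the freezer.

Your enzyme also has two things to accomplish, and managing only one will earn it a negative score. It must cut the wall, as the yeast must mend its gene or the bacterium persist. Then the wall must wash away, as the colony must grow or the bacterium be shed. The resemblance is only one of logic. Your obstacle is probably the parent's dense cross-linking, and it could persuade you that there is no enzyme to find.

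Thaw the derivative. It lacks the class A penicillin-binding proteins, and its less cross-linked cells can reveal a hydrolase that parental walls conceal, though the evidence concerns just one enzyme. It also keeps your strain background, and changing that can reduce digestion. Harvest at about OD600 0.3, wash, autoclave and cast at 0.2%, keeping parental cells as your comparison. Finally, prepare gels both with and without trichloroacetic acid stripping of the cells, because taking off the wall polymers may improve your enzyme's activity or eliminate it.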